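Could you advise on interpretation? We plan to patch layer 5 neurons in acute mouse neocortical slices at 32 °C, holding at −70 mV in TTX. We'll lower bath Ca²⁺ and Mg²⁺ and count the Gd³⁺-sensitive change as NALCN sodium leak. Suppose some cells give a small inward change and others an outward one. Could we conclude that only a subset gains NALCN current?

You would be sorting cells by the net effect of a single drug. When a drug has a second action pulling against the first, that net effect can shrink, vanish or change sign. Enzymologists meet this with valinomycin: it should speed a charge-moving enzyme in vesicles by relieving the opposing voltage, but it can also inhibit the enzyme and erase the acceleration.

In cultured neocortical neurons, lowering divalents probably brings on a voltage-dependent outward current that Gd³⁺ removes along with NALCN. Slices need their own check, but if they behave similarly, every cell could be gaining leak, and your subsets would merely reflect the balance of two currents.

Apply 50 ms steps from −100 to −50 mV, without leak subtraction, in both baths with and without Gd³⁺. For each cell, subtract the low-divalent response in Gd³⁺ from the response without it. Reversal well below 0 mV points to a mixture. Estimate NALCN at −100 mV, where contamination appears smallest, checking that current divided by driving force levels off there, and multiply by 0.7 for rest. Please don't present that rough value as a maximum. Expressed NALCN can conduct less well at hyperpolarized voltages, and if yours does, linear scaling will fall short.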